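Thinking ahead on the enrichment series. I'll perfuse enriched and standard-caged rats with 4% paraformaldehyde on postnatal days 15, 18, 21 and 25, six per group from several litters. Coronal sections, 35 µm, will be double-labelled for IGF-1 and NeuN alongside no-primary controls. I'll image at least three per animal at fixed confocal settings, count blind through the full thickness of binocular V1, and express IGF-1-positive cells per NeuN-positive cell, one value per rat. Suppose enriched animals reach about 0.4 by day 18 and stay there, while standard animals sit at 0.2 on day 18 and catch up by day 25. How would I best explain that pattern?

The natural reading is that enrichment brings forward a normal developmental rise in IGF-1 labelling, since both groups end at the same level.

Could the NeuN denominator produce this? Enriched rats would need half as many counted neurons on day 18, with the gap gone a week later. Cortical neurons are generated before birth, most developmental death is over by these ages, and NeuN is already well expressed. Enrichment can lower neuronal density modestly by expanding the neuropil, but that spreads out the IGF-1-positive cells in the same fields and cancels in the ratio. Age effects are shared at each time point. Nothing here approaches a twofold change.

The timing explanation holds. Enrichment accelerates the rise in IGF-1-immunoreactive cells in binocular V1, reaching the usual plateau up to about a week early, with the day-21 values narrowing that estimate. The staining reports IGF-1 protein in those cells, whether made locally or taken up, and the pattern fits earlier maturation of visual cortex.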